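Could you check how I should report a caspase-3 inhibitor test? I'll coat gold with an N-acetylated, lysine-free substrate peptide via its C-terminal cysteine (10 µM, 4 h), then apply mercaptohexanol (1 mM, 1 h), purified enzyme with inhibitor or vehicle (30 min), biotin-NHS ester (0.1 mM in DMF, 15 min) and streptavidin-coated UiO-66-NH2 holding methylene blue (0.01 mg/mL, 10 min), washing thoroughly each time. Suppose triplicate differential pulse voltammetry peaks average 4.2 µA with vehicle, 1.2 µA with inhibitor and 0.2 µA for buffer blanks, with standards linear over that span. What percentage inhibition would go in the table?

Let's follow where the current comes from. The intact peptide has an acetylated N-terminus and no lysine, so it offers biotin-NHS no primary amine. Cleavage exposes a new amine on the fragment still anchored through cysteine. That gets biotinylated and captures the methylene blue particles, so more cleavage gives more current.

Could we get current without cleavage? Particles might stick to the monolayer, or the ester might react slowly with mercaptohexanol's hydroxyl groups. But the buffer blanks go through those same steps and give only 0.2 µA, about 5% of the vehicle signal. That contribution is small and measured, so we can subtract it.

The buffer blank would miss adsorbed caspase, whose lysines could also be biotinylated. With purified enzyme, a hydrophilic mercaptohexanol backfill and thorough washing, we expect little to remain. It would have to contribute about 0.25 µA, more than the entire measured blank, to move our answer by even five percentage points, and nothing here points to that.

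Since the standards are linear across this span, we can treat blank-corrected current as proportional to activity. Vehicle gives 4.2 minus 0.2, or 4.0 µA, and inhibitor gives 1.2 minus 0.2, or 1.0 µA, leaving 25% activity. The table should read 75% inhibition, stated as blank-corrected and relative to vehicle, with the inhibitor concentration and the 30 min incubation alongside.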